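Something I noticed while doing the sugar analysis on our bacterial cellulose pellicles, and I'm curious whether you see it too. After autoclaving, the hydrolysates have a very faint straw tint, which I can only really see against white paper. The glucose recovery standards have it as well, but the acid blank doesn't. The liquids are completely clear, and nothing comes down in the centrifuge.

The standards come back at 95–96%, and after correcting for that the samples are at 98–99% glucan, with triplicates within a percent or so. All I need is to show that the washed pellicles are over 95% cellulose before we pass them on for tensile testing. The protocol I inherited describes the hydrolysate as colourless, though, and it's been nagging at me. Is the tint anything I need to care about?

No, a faint straw tint is normal. Hot acid converts a little glucose to HMF and then to coloured products, which are visible in tiny amounts. Your pattern fits that exactly, since the pure glucose standards have the colour and the acid blank doesn't.

Standard recoveries of 95 to 96% are typical, and your correction already allows for that loss. With 98 to 99% glucan and triplicates that close, the pellicles clear your 95% requirement, so go ahead and send them for tensile testing. That takes your figures to be on a dry basis with the usual 0.90 conversion from glucose to glucan.

In future batches, I would only look into it if you saw one of these changes:

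- Samples turn distinctly browner than the standards, which can mean leftover cells or medium and calls for more washing.
- The standards darken and recovery falls below about 90%, in which case check the acid strength and autoclave cycle.
- Pale fragments remain, which means the pellicle needs finer cutting and more stirring in the strong acid.

It is worth changing the protocol to read "clear, colourless to pale straw", with a photo against white paper, so the next person doesn't have to wonder.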